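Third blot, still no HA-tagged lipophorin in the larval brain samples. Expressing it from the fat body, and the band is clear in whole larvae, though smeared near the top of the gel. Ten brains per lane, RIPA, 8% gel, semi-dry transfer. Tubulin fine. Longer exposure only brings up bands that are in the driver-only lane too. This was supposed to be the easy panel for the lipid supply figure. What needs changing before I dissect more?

Change the transfer first. Your tagged band is very large, and semi-dry transfer from an 8% gel can lose enough to hide the small amount in brain. Tubulin transfers easily, so it won't reveal this.

- Use a 3 to 8% Tris-acetate gel and wet transfer to PVDF overnight at 30 V and 4°C, with 10% methanol and up to 0.05% SDS.
- The smear suggests aggregation. Homogenize directly in reducing sample buffer with protease inhibitors and heat at 70°C for ten minutes. This also avoids losing protein in the RIPA pellet or fat layer.
- Ten brains may be too few, so plan on 30 to 50 once the blot works.

Before dissecting, run a whole-larva dilution series under the old and new conditions, and Coomassie stain the gels after transfer. You want a sharp band from a small fraction of one larva. Check the tag position too: the precursor is cleaved into ApoLI and the roughly 75 kDa ApoLII, so if HA is on ApoLII, your high band may be precursor or aggregate and you should look lower.

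If brains stay blank, enrich by anti-HA immunoprecipitation, or stain whole mounts alongside driver-only controls. Staining with a glial marker may make the better panel anyway, because a blot cannot distinguish lipophorin inside the brain from hemolymph stuck to its surface.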